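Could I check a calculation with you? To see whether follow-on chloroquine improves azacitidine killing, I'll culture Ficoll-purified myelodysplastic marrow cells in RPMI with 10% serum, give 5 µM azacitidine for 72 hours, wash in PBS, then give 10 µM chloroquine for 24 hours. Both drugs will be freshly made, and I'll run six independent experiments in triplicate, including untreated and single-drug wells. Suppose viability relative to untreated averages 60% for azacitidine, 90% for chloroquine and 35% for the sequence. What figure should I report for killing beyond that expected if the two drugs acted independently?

I picture a marrow cell taking up azacitidine mostly in the early hours, before the drug hydrolyses, then living with the damage for three days. It gets a brief PBS wash, and chloroquine begins collecting in its lysosomes within minutes. Could death already under way masquerade as extra killing on day four? It would if the azacitidine-only wells were read at 72 hours, but with every arm washed alike and read at 96 hours, delayed death and handling losses are already in the controls. Unequal handling would have to remove about a third of the expected survivors to explain this gap, which seems unlikely.

I also wonder whether the cell dies from blocked autophagy or from chloroquine's other effects on lysosomes. Either could contribute substantially, but neither changes the arithmetic, because the question concerns how much extra killing occurs, whatever its mechanism.

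Independent action predicts 0.60 × 0.90 = 0.54, or 54% viability, against 35% observed. I would report 19 percentage points of excess killing over Bliss independence, meaning 65% observed versus 46% expected, at these doses and in this sequence. I'd calculate that excess within each of the six experiments and give the mean with its confidence interval.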